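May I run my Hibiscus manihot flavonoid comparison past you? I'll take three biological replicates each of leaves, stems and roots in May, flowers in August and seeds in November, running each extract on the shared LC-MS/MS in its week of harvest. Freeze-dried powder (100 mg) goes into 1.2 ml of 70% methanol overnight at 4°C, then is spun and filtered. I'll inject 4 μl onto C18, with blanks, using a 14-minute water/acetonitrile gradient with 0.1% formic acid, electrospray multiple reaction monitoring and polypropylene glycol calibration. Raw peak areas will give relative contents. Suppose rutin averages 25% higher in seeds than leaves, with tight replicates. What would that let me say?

Following a rutin molecule through your procedure, its early experience is much the same whichever tissue it comes from. It is dried, then spends a night in cold 70% methanol, where it is soluble and fairly stable. Provided you freeze the tissue promptly, degradation is unlikely to matter much, and running extracts within the week limits storage losses.

The histories diverge at the electrospray source. Leaf rutin arrives in May, whereas seed rutin arrives in November, after six months of other people's samples, source cleaning, retuning and column ageing. Its chance of becoming a detected ion can easily change by 25% or more over that interval. Polypropylene glycol calibration sets the mass axis and resolution, but doesn't fix the area obtained per nanogram of rutin, and blanks only reveal background and carryover. Each tissue's replicates share one instrument state, so they can agree tightly while all being shifted together.

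Rutin also enters the spray alongside different co-eluting compounds in seed and leaf extracts. These compete for charge and droplet surface, and with a short gradient and crude extracts, the difference in suppression could also reach tens of percent. Running everything on one day would not remove that effect.

As planned, you could say that rutin was detected in both tissues, assuming its identity is confirmed, but not that seeds contain more. The true contents could be equal or reversed. I would store the freeze-dried powders sealed and dark at −80°C, then extract and run them together in random order with a pooled quality control sample. Use a rutin calibration curve with isotope-labelled rutin, or standard addition, to correct for suppression. If the difference survives, you can say that November seeds contain about 25% more extractable rutin per unit dry mass than May leaves, a comparison that reflects both organ and season.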